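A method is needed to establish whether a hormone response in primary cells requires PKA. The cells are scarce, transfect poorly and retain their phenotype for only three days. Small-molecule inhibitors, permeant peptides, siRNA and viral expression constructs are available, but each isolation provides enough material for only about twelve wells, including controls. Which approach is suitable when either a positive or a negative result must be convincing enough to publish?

I would express PKI, the specific PKA inhibitor, from an adenoviral vector, with an inactive PKI mutant as the control. Adenovirus enters many primary cells and expresses within 24 to 48 hours. Infect on the day of isolation and stimulate at about 48 hours. Spend one preparation finding a dose that transduces around 90% of cells, trying multiplicities of 10, 30 and 100 with a fluorescent marker.

Use the twelve wells for the two viruses, each with vehicle, forskolin or one of four hormone concentrations from threshold to maximal. Measure your response and PKA substrate phosphorylation, such as VASP Ser157, from the same wells if possible. Repeat in at least three or four isolations, treating each as one replicate.

Reduced phosphorylation alone does not make a negative result convincing, because the response may need only a small pool of PKA that remains active. Look for a rightward shift as well as a lower maximum. To argue against PKA, you need an unchanged curve with hormone-evoked phosphorylation essentially abolished.

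Confirm in separate preparations with Rp-8-Br-cAMPS, starting around 100 to 500 µM for 30 to 60 minutes beforehand. It acts by a different mechanism and is also your fallback if transduction fails. High cAMP can outcompete it, leaving phosphorylation partly reduced and the maximal response intact, so keep the phosphorylation control and the submaximal doses.

I would skip siRNA, since depleting multiple catalytic isoforms in three days is unreliable. H89 hits too many other kinases to make inhibition persuasive, and uncertain uptake of permeant peptides weakens a negative result.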